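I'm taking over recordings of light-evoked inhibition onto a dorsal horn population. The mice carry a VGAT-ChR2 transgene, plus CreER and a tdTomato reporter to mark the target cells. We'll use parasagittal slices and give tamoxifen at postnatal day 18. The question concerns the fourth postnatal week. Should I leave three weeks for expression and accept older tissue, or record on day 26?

Eight days between induction and an optical experiment makes me pause, because a freshly expressed protein may be too scarce to act. With induced Ai32, one dorsal horn line stays subthreshold at a week and needs about three, probably for opsin to accumulate. Real inputs can then seem absent.

But that depends on tamoxifen starting opsin production. In my mice, the VGAT promoter drives channelrhodopsin directly and has done so since development. Tamoxifen only turns on the red marker, and all I need from that is to see which cell to patch.

A longer wait would take me out of the age I'm studying to solve a problem these mice don't have. I'll record from red cells on day 26 with our normal stimulation procedure.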